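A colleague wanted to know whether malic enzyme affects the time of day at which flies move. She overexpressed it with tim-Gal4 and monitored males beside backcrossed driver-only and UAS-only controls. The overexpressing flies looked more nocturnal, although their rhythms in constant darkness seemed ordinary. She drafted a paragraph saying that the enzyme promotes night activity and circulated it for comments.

The draft should say that specificity is unresolved. Unrelated proteins driven by tim-Gal4 can also redistribute activity without disturbing period or rhythm strength. Neither of her controls makes a driven protein, so repeating those crosses would settle nothing. She should record matched tim>lacZ and tim>luciferase flies alongside hers, with every parental control, and score each fly's mean day and night activity as (D − N)/(D + N). Her claim requires a consistent difference from both unrelated proteins as well as the parental controls. If those proteins reproduce the shift, she has no evidence of a specific effect.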